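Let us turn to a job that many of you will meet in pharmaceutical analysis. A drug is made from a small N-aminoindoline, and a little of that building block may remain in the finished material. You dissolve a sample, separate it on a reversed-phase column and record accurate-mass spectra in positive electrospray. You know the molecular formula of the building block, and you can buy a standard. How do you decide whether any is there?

Your instinct is to add a proton and extract that mass. But these amines oxidise readily, possibly in the source itself, and most of the signal can land two hydrogens lower, far outside your window. You could pass a contaminated batch.

So calculate [M+H]⁺, subtract 2.01565 to obtain [M+H−2H]⁺, and plot each separately, starting at ±0.003 Da. For indapamide impurity C, lead with 147.0917. Treat 149.1073 as weak support, and never insist on seeing it near the detection limit. The evidence for that preference is narrow, so give both ions an equal chance with any untested relative. Inject fresh standard in full scan at low collision energy, then keep whichever ion gives the best reproducible signal-to-noise ratio in spiked sample.

Now, there is a catch. The corresponding aminoindole, a possible degradant, gives a protonated ion with exactly that lower formula. Would more resolving power help? It would not. You need retention times, ideally from both standards. Two traces that rise and fall together suggest oxidation after the column, while a peak elsewhere suggests another compound.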